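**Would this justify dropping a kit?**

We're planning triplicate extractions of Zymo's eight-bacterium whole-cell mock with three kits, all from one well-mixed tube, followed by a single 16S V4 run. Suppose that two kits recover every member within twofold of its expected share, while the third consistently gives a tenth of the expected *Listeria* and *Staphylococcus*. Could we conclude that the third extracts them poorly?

**Best answer**

Judging methods against one reference does raise the question of whether the reference is at fault. Some products miss their labels even in capable hands. ATCC's 20-strain cell mix, for example, can show over 30% *Bacillus* instead of 6%, for reasons nobody has established. A mock that every kit severely distorts in the same way shouldn't be used to rank them.

That explanation needs the failure to follow the material from kit to kit, however. In your scenario, two kits recover the expected profile from the very same tube, comfortably inside the rough threefold guide for cells. The missing organisms are therefore present, extractable and detectable with your primers.

So yes, read it the usual way. Drop the third kit, and choose between the others on accuracy, blank contamination and convenience.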